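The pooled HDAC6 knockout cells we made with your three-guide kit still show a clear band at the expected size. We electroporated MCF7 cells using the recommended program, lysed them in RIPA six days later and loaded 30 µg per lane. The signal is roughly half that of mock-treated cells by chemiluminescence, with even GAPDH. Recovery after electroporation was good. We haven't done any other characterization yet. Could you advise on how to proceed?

Your pool is most likely a mixture of knockout cells and cells that retain a functional allele. I'd genotype it first, while keeping the culture growing and freezing a few vials.

Amplify across all three guide sites from edited and mock genomic DNA, with primers about 150 to 250 bp outside the outermost cuts. Check for shorter deletion products on a gel, then Sanger sequence and analyze with a tool that handles multiple guides, such as ICE. Repeat the blot at days 10 to 14, including 100%, 50% and 25% loadings of mock lysate, since chemiluminescence is only roughly quantitative.

If plenty of wild-type sequence remains, delivery was probably limiting, which can happen despite good recovery. Electroporate the pool again with fresh RNP, assembled for 10 to 20 minutes at room temperature with guide in molar excess over Cas9. Use subconfluent cells and dissociate them thoroughly, as MCF7 clump readily. A validated positive control guide will separate poor delivery from poor guide activity.

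If most alleles are disrupted, you may be seeing leftover protein, because MCF7 divide fairly slowly. That signal should fade by the second blot. If it persists, look for small in-frame deletions and try a knockout-validated antibody against another epitope to exclude a cross-reacting band. Acetylated alpha-tubulin (Lys40) is a useful functional check because it rises with HDAC6 loss, although it will also rise in a mixed pool.

If you need complete loss, or a second round doesn't help, isolate clones by sorting or limiting dilution. Seed two or three 96-well plates using about 50% filtered conditioned medium and allow three to four weeks. MCF7 are aneuploid, so confirm that no wild-type allele remains, and take forward two or three independent clones that are also negative by blot.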